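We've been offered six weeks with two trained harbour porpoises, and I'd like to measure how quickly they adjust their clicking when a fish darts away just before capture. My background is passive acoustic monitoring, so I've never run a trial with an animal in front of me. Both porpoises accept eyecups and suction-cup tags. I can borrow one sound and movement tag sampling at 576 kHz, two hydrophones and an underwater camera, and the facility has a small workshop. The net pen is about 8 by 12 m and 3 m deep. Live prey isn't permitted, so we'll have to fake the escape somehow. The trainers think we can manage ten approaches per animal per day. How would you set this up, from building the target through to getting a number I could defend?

I'd build a target that records its own escape. Put an accelerometer logger sampling at 1 kHz or more inside a roughly 5 cm metal sphere, too securely tethered to swallow, and suspend it 1 m deep on thin monofilament. A bungee with a quiet release can pull it 30 to 50 cm away, faster than the porpoise approaches (about 1 m/s). Without a logger, mount a hydrophone on the target to catch the jolt and incoming clicks together.

Spend week one training eyecupped approaches from 6 to 8 m, rewarding every committed attempt. Release at about half a metre, with the camera overhead and hydrophones nearby. Tap tag and target together before and after each session to correct clock drift.

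Four weeks of testing gives about 200 approaches per animal, leaving a week spare. Randomise six pulls, two stationary trials and two shams daily, firing the release disconnected for shams to test for noise cues.

For time zero, stack the tag's echoes click by click into an echogram and mark the apex of the V where target range starts rising. Use the accelerometer for pull strength, since line tightening and sphere rotation barely change the echo but can trigger it early enough to double your latency. If turns are rounded or responses precede the apex, also time from the first slope change.

Measure latency to the first click interval outside the range seen in controls at the same distance. Fix that rule after piloting, and run it on separate controls for a false alarm rate. Report each animal's median with a confidence interval bootstrapped by session.

On day one, check that the faint buzz clicks and target echoes show on the tag. If they don't, put a hydrophone just behind the target and time movement from synchronised video.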